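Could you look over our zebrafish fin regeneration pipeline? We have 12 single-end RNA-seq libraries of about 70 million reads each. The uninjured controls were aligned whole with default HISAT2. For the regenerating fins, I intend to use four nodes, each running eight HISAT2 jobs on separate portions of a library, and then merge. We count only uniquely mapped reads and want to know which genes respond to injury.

Align both groups the same way, preferably with a few multithreaded processes per library. Your current design compares one process with 32, since processes are what count here.

Each process builds its own collection of splice sites. These appear chiefly to add candidate locations, so a small portion yields some "unique" reads that a whole run would call multimapped. Your filter would admit those reads only in the injured group.

1. Align one representative library whole and at the smallest and largest splits you might adopt.
2. Work out 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. The overall alignment rate conceals the shift.
3. Match unique reads by name, count changes of chromosome or position, and compare mismatch rates.

For single-end reads, anticipate up to about 1% more unique reads and a few percent fewer secondary alignments, which does not signify greater accuracy. These expectations come from limited human evidence, so let your pilot establish the zebrafish values, and investigate a reversed or far larger shift.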